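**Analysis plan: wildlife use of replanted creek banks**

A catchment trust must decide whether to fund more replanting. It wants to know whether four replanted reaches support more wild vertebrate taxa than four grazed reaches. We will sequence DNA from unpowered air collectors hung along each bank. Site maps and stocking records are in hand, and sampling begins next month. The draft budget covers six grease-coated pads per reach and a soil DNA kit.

Use dry sterile cotton gauze extracted with DNeasy Blood & Tissue in place of the budgeted supplies. Grease holds dust, but greasy collectors may reveal only half as many taxa, leaving sparse lists that could hide a benefit of replanting. The kit must change too, since cotton's advantage depends heavily on it. Adhesive plate seals are excluded because they give persistent non-specific PCR products.

Each reach will receive sixteen 7.5 cm squares for two days. We will freeze them at −20°C, lyse them whole for one hour without beads, and amplify with general vertebrate primers and human-blocked mammal primers.

The response will be wild taxa per reach at equal collector numbers. We will report the replanted mean minus the grazed mean with a confidence interval, treating reaches as replicates. Livestock will be tallied separately, since even weak workflows detect them. Rising accumulation curves will prompt further sampling, and undetected species will not be called absent.

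Support for this pairing is narrow, so we will first check equal-sized collectors locally, assigning extraction kits at random.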